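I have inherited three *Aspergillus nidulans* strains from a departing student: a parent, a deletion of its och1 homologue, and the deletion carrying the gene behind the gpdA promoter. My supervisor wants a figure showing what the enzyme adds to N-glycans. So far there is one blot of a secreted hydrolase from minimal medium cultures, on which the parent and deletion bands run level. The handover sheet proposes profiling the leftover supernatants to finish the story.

Those supernatants can answer the question only if the parent was using the enzyme. In *A. fumigatus*, minimal medium leaves Och1 products undetectable, whereas Sabouraud broth brings them out. Our level bands, from one protein in one medium, are therefore inconclusive.

I cannot assume that *A. nidulans* responds to the same broth, so I will pilot Sabouraud and another complex medium beside minimal medium, with all three strains in each. Background is manageable if the strains share a batch and I process uninoculated broth too. I will analyse glycans from the whole secreted fraction, locate the cores with Man5GlcNAc2 to Man9GlcNAc2 standards, and examine much larger species as well.

The figure will mark parental peaks that vanish on deletion, reappear on complementation and are missing from the blank. Mass spectrometry and mannosidase digestion will test their identity. Should the gpdA strain alone show additions, I have an active enzyme that is probably uninduced, and more media to try. Should every strain agree, expression and redundancy are the next things to check.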